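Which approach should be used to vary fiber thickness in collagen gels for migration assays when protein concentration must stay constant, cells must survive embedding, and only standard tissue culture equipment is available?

Vary the gelation temperature, or use PEG crowding if you need thick, tissue-like bundles. Cooler gelation nucleates fewer fibers, which grow thicker and longer, while going straight to 37 °C gives a fine, dense mesh. Use acid-extracted rat-tail collagen, since pepsin-treated collagen sets poorly when cool.

Prepare one mix on ice at about 2 mg/mL, with 10x medium, 10 to 25 mM HEPES and NaOH to pH 7.4, adding cells last. Split it between a prewarmed plate at 37 °C, one held at about 22 °C for 30 to 60 minutes, and one held at about 16 °C for an hour. A metal block in cool water works for the last. Finish all of them at 37 °C for 30 minutes before adding warm medium. Most cell lines tolerate this, but check viability at 24 hours.

Cells sink during slow gelation and may end up migrating on the plastic. Cast onto a thin, preset collagen layer, or flip small gels every few minutes until they turn cloudy, and track only cells well above the bottom. Keep the collagen lot, pH, volume and time on ice fixed, since each affects structure.

For thicker bundles than cooling gives, mix double-strength neutralized collagen and cells 1:1 with about 40% w/v PEG 8000 in PBS. Set for an hour at 37 °C, wash twice with PBS and check viability. The final 20% gives roughly 100% volume occupancy, meaning the PEG coils nominally fill the solution. Larger PEG (35 to 1000 kDa) at the same occupancy, recalculated from its hydrodynamic radius, gives shorter, thinner fibers. Use osmotically matched PEG 400 as the fine-fibered control. For sensitive cells, blend washed, cell-free bundles into ordinary collagen with your cells, matching total protein. Lowering the pH to about 7.0 also coarsens the network, although it is harder to reproduce.

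Pilot the conditions without cells first. Coarse bundles show in phase contrast, although measurements need confocal or electron microscopy. At fixed concentration, thicker fibers also mean larger pores and often different stiffness, so measure those before attributing a migration change to thickness alone.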